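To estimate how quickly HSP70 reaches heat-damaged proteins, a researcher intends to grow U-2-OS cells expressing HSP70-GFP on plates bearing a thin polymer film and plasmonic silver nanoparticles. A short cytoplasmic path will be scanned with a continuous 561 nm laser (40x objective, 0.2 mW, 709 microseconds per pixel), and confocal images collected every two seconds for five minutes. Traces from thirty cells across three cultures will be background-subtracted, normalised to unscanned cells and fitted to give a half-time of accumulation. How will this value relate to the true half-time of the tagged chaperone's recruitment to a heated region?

Your half-time depends on the scan delivering a brief heat pulse and on fluorescence then tracking the amount of chaperone, so I would consider what else the light and the surface do.

The focused beam could damage proteins directly. Each pixel receives about 0.14 microjoules, but proteins and GFP absorb very little at 561 nm, and cellular pigments absorb far less than the silver layer. Photochemistry would have to unfold protein on a scale comparable to the heating to change your curve, which is unlikely. An identical scan on polymer without silver would confirm this cheaply.

The silver can also absorb your imaging light and release some ions, either of which might stress the cells and occupy HSP70 beforehand. Ordinary imaging uses dwell times roughly hundreds of times shorter, usually at lower power, while chloride and serum proteins limit free silver. To matter, this stress would have to tie up much of an abundant chaperone pool. Normalisation would not undo that, but diffuse, steady fluorescence in unscanned cells would argue against it.

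Finally, heat can dim GFP along the path, so that recovery might masquerade as recruitment. Reversible dimming ends as the spot cools, well before the next frame, and any destroyed fluorophore in a narrow stripe is replaced by diffusion within roughly a second or a few seconds. This could affect the first frame or two, but it cannot produce a sustained rise above baseline.

I would expect your fitted value to be a good estimate of the tagged chaperone's true recruitment half-time under this heat dose, with no substantial bias in either direction. Set time zero at the scan, and fit the rising phase if the signal later declines. Two-second sampling comfortably resolves half-times of roughly ten seconds or more, and would only become limiting if the rise were largely complete within the first few frames.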